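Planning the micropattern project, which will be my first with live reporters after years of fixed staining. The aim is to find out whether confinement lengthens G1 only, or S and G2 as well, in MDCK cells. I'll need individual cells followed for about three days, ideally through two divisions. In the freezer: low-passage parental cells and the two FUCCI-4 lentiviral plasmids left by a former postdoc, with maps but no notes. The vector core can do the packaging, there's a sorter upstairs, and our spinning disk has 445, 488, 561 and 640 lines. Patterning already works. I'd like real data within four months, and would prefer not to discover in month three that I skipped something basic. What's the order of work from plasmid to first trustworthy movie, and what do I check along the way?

Start by sequencing both plasmids, and plan to delete the histone marker before packaging. Standard FUCCI4 uses mKO2-Cdt1, Clover-geminin, mTurquoise2-SLBP and H1.0-mMaroon1. Stable lentiviral H1-Maroon expression can slow U2OS proliferation. Whether it does in MDCK is uncertain, but you're measuring timing, and the other three suffice for G1, S and G2. If your sequence confirms suitable sites, excise it from the SLBP plasmid with EcoRI, gel-purify the backbone, religate and sequence the junction.

Your lasers are workable, but confirm that the emission filters separate Turquoise from Clover. In these first three weeks, also grow the plasmids in Stbl3, check packaging compatibility, test the parentals for mycoplasma and book the sorter. All remaining colors oscillate, so give each vector its own selection marker if missing, such as neomycin and hygromycin resistance.

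In weeks four to six, have each vector packaged separately, then co-transduce across several doses with 8 µg/mL polybrene, aiming for roughly 30% positive per vector. Keep single-vector and untransduced controls. If double positives are scarce, transduce sequentially. Select at doses set by kill curves. Meanwhile, film parentals on patterns for 72 hours to test focus, evaporation and pattern escape.

In weeks seven and eight, sort moderately bright cells expressing both vectors, gating on Turquoise and Clover together. Avoid Clover-low cells brightest for both Cdt1 and SLBP, which may be quiescent or senescent. Expand, retest for mycoplasma and freeze at least ten vials. I'd use a pool, since MDCK clones differ considerably.

Use weeks nine and ten for validation. Doubling time should match the parentals, and a 30-minute pulse of 10 µM EdU should confirm that Clover onset approximates S entry and Turquoise loss marks its end. That second boundary is what separates S from G2. Record the reporters before fixing and relocate the cells, because click chemistry damages their fluorescence.

Pilot in weeks eleven and twelve, starting at 20x with frames every 10 to 15 minutes, three z planes and minimal power. Trust the movie when cycle lengths stay steady on unconfined areas and division counts match rarely imaged fields. Run your tracking on it now, segmenting on the three merged channels and inspecting divisions, where nuclei briefly go dark. That leaves month four for three independent experiments.

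Include unconfined cells on the same coated dish, and measure from birth to division. Record cells that never finish, since dropping them hides the strongest effects. Each division also halves the area per cell, so analyze generations separately.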